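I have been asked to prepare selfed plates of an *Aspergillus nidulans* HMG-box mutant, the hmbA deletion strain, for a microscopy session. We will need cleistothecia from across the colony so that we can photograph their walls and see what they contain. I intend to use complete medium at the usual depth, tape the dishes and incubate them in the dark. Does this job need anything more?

I would change the plates for an hmbB deletion, where taped cultures give only barren or small cleistothecia and deep, unsealed agar lets a few reach full size. My strain lacks hmbA, however, and sealing is what gives it normally distributed cleistothecia. Leaving the tape off would largely confine fruiting to the centre, which would spoil my sampling. I should expect the fruiting bodies to be nearly barren even when sealed, so empty ones will be no reason to start again. I will pour ordinary plates and tape them.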